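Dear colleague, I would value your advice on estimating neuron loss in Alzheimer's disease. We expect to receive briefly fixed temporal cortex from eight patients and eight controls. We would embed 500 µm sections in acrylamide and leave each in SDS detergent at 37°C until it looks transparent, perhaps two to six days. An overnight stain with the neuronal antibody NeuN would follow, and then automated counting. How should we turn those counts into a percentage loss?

Standardize the clearing first. In human Alzheimer's brain prepared like this, NeuN labeling worsens with longer clearing. If your patients' sections stay in detergent longer, missed cells could masquerade as neuron loss.

1. Take two days as your provisional time. Experience differs between laboratories, so clear spare sections from both groups for one, two, three and six days.
2. Wash equally, stain for 18–24 hours, and image all depths with identical settings. Compare brightness after background subtraction and the depth at which it halves, since weak binding can resemble good penetration.
3. Confirm that the labeled objects are neurons. One NeuN antibody appears to collect off-target in human tissue.
4. Choose the best-labeling time that allows central imaging in both groups, and apply it to every donor. If only prolonged clearing gives enough transparency, test a longer stain on a spare. That may not restore the center, in which case use thinner sections.

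Once the centers label well, calculate density per donor and report the loss as 100 × (1 − mean patient density / mean control density).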